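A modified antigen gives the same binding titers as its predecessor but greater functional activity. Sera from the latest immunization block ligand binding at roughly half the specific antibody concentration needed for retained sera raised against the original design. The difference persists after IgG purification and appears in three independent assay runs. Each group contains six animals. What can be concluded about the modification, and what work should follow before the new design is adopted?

The new sera are about twice as potent, but this cannot yet be credited to the modification. Potency per microgram of specific IgG can differ two- to threefold between cohorts given an identical vaccine, though how often is uncertain. Purification largely excludes serum interference and repeat assays establish technical reproducibility, but neither removes a cohort effect. Antigen lot or storage could also contribute.

Before adoption:

1. Compare potency per animal, and confirm that specific IgG quantification is unbiased by the coating antigen. Check retained sera against their original values for drift or storage damage.
2. Immunize randomized groups concurrently with both designs, matching dose, adjuvant and bleeds. Size groups from the observed variance and ideally include two lots each. Report the potency ratio and confidence interval from these groups alone.
3. If the advantage holds, use epitope competition and off-rate measurements to distinguish better epitope targeting from higher affinity.
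4. Check yield, stability and activity in a cell-based assay.

Adopt the design if the advantage holds concurrently without compromising manufacture.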